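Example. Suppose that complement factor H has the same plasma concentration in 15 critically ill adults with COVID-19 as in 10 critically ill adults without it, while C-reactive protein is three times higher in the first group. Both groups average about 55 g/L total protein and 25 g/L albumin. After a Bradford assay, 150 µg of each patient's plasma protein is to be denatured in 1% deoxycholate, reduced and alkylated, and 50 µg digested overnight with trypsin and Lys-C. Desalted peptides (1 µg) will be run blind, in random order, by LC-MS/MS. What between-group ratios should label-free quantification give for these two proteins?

Label-free quantification compares the signal from each protein's peptides across runs. Because every patient contributes the same mass of protein, it really measures each protein's share of the total. That share tracks plasma concentration when total protein is similar, and here both groups average 55 g/L.

Could severe illness change the plasma enough to make peptide sampling uneven between the groups? The dominant proteins would have to differ substantially, so that they competed differently for digestion, ionisation and instrument time. But both groups are critically ill, and albumin, the largest contributor, makes up about 45% of the protein in each. C-reactive protein is too scarce to disturb the mixture: even an illustrative rise from 50 to 150 mg/L adds only about 0.2% to the total. Both targets are also abundant enough at such levels to be measured in undepleted plasma, with factor H, at roughly a few hundred mg/L, supplying many peptides. Remaining differences between individual samples mainly add scatter, and the random run order keeps instrument drift from lining up with diagnosis.

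The measured ratios should therefore follow the true concentrations, within ordinary sampling error for groups of 15 and 10. **The COVID-19 to non-COVID-19 ratio should be about 1 for factor H (log₂ ratio near 0) and about 3 for C-reactive protein (log₂ ratio near 1.6).**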